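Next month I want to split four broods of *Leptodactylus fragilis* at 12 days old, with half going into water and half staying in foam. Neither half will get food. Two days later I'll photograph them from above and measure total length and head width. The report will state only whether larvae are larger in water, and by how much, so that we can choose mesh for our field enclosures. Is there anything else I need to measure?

I should think about when an unfed comparison like this misleads. At this age, two days in apparently clean water leaves these larvae with brown material filling the gut, signs of feces and no visible yolk, while their siblings on land stay full of yolk. They probably swallow something. If I were crediting their growth to yolk, I would have to inspect the guts in both groups before saying so.

But my report says only how large they get. A head of a given width passes through the same mesh whether it grew on yolk, swallowed particles, water uptake or all three. None of those explanations would change my measurement or my choice of netting, so body measurements are enough.

I'll assign siblings at random, photograph both groups at the same age with a scale in the frame, and compare length and head width within each brood. Then I'll report the size difference and order mesh comfortably finer than the narrowest head.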